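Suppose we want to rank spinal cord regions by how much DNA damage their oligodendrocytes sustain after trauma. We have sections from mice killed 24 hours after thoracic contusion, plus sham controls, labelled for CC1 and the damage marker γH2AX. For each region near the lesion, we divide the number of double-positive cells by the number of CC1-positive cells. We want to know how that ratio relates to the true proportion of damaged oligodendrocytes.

Begin with how a cell enters the denominator: it binds CC1. In sham grey matter and injured white matter, that is a workable sign of a mature oligodendrocyte. In grey matter near a day-old contusion, neurons can bind it too.

Of T labelled cells, let a fraction f be neurons. If γH2AX is present in a proportion N of those neurons and O of true oligodendrocytes, the double-positive count is T × f × N + T × (1 − f) × O. Dividing by T gives the observed ratio:

P = f × N + (1 − f) × O.

The error, P − O, is therefore f × (N − O). Whenever N exceeds O, injury can raise P just by raising f. Shams cannot reveal this because they lack the neuronal labelling, and control IgG does not test which cells bind CC1. Each step follows from these terms.

1. Because f depends on location, separate grey from white matter and match distances from the epicenter.
2. To estimate f, stain NeuN with CC1 and γH2AX, and compare overlap cell by cell in injured and sham cords.
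3. Because injury can dim NeuN, that estimate may run low. Look also for large cell bodies with large, pale nuclei.
4. To obtain O directly, require a SOX10-positive nucleus in each CC1-positive grey matter cell. This is the decisive step. Compute O and N separately for every animal.
5. Test whether the injury effect and regional ranking persist using O. White matter gives a sounder reading of its own oligodendrocytes but cannot identify grey matter cells.

The algebra is exact, but the biological evidence is slender. The size, duration and reach of the labelling are unknown, and these steps are not a validated protocol. Without them, attribute damage to oligodendrocytes only in white matter, and describe the grey matter cells as unresolved and possibly neuronal.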